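A biochemist naturally assumes that if a mutant protein still captures its partner, their binding is intact. Yet a fragment of Alix touches the viral protein Gag in two places, and with one contact destroyed, the other still gives a positive test.

Likewise, you might inhibit the protease plasmin, find the surface protein annexin A2 still being cut, and acquit plasmin. But endothelial cultures in serum contain another protease that leaves an almost identical fragment. In both cases the signal survives a real loss because it has a second source.

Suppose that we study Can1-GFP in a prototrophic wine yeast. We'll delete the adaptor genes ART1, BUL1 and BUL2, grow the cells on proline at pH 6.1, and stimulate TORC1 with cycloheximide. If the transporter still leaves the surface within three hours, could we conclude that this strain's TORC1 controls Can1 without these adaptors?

Once more, we'd be acquitting something because the outcome persists, when a stand-in could be responsible. The deletions are our inhibitor, and internal Can1 our fragment. In the laboratory strain Σ1278b, this very treatment internalises Can1 without all three adaptors, although on ammonium Bul1/2 are required. We should suspect the same false negative in wine yeast. And since the mechanism is unknown, we have no second inhibitor to add.

Instead, repeat the comparison on both proline and 10 mM ammonium sulfate, without arginine, lysine or histidine. Strains differ over ammonium, so check that Can1 starts at the surface. Then give wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant cells 50 µg/mL cycloheximide for three hours. If our suspicion is right, losing Bul1/2 should stop internalisation only on ammonium.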